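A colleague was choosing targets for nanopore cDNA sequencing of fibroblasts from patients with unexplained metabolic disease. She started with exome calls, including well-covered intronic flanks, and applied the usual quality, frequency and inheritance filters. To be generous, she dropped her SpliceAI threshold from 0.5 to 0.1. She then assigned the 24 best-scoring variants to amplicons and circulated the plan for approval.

The sequencing is suitable, but the target selection needs revision. Long reads cannot reveal a defect in a transcript nobody amplified. A threshold of 0.1 still loses some branchpoint variants, which can score zero, and taking the top 24 discards modest scorers again.

She should return to the calls as they stood before scoring and annotate them with BPHunter, including its predicted branchpoints. Substitutions or deletions reaching the branchpoint, −1 or −2 qualify at 3 or more out of 10. Priority belongs to deleted motifs and altered branchpoint or −2 bases, particularly in introns with a single site.

A further search should catch new acceptor dinucleotides, including feeble ones, between the branchpoint and the existing acceptor.

Each category needs protected amplicons, allotted by family evidence and biochemical fit, while SpliceAI orders only its own candidates. Amplicons should expose both skipped exons and retained introns.

The advantage over her permissive threshold has not been measured, and many targets will look normal. Passing published variants from both categories through the old and revised filters would show what each loses.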